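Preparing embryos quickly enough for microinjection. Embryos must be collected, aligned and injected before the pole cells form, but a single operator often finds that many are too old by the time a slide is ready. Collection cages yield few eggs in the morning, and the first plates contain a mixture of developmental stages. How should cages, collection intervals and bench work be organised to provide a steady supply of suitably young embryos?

Run two or three cages on staggered 30 minute collections, discard the first plates of the day, and align only as many embryos as you can inject in ten minutes. Pole buds appear at about 80 minutes at 25°C, so aim to finish within an hour of putting each plate on.

Set up the cages two or three days ahead, each with a few hundred flies aged three to seven days. Keep them at 25°C on apple or grape juice agar, with fresh yeast paste twice daily. Laying peaks around dusk, which probably explains the poor mornings, so either inject in the late afternoon or shift the incubator's light cycle so that lights go off near the start of your session. Allow at least three days for the flies to adjust.

The mixed stages come from females retaining fertilised eggs. Clear these with a freshly yeasted plate for an hour, followed by another for 30 minutes, and discard both. Then use prewarmed plates with a small dab of yeast, and keep the cages dark and undisturbed. If yields stay low, add flies or cages instead of lengthening the collection.

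Load and test needles and prepare coverslips before collecting. Work at about 18°C to slow development. Allow roughly five minutes for washing and any dechorionation, ten for aligning 40 to 50 embryos, five for drying and ten for injecting. Change the plate at the start of each round so that the next batch is being laid while you work. If you fall behind, discard the waiting plate and take a fresh one.

If preparation is still too slow, inject through the chorion, which saves bleaching and most of the drying but needs a sturdier needle. A helper who aligns while you inject can nearly double output. At the microscope, destroy any embryo with pole cells or a clear peripheral layer, so that you don't later spend crosses on it.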